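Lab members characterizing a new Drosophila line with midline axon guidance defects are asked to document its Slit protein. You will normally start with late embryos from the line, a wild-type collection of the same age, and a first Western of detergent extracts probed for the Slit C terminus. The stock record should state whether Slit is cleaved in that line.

The usual approach scores a missing C-terminal band as failed cleavage, but extraction may have left the fragment behind.

1. Examine the regions around 80 and 40 kDa. Depending on the lab, the former appears without collagenase or the latter mainly after it. The cause is unknown, so verify the pattern in your wild type.
2. Probe the N terminus, because a fragment of about 150 kDa indicates cleavage by itself.
3. If neither C-terminal band appears, blot the insoluble pellet in hot SDS, since poor extraction can resemble degradation.
4. Dissociate about 75 embryos in 500 µL of M3 with roughly six loose-pestle strokes, as more can damage cells. Centrifuge for five minutes at 4,000 × g and blot the medium to catch released fragments.
5. To test matrix retention, digest washed cells in 20 µL of PBS with 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. Respin for seven minutes and blot supernatant and lysed pellet.
6. Include undigested cells to show enzyme dependence, and digest soluble full-length Slit to expose artificial cutting.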